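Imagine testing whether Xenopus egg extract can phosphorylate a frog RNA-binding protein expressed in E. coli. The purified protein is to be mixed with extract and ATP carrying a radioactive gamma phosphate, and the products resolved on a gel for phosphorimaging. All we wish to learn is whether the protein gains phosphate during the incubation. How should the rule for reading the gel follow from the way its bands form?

Write the phosphate on the protein as P = B + N, where B is present beforehand and N is added during incubation.

B need not be zero. AtUBP1b, so far a lone example, is phosphorylated as it comes from E. coli. Antibodies and mass spectrometry respond to both terms, so those readouts require a measurement of B.

Here, however, each term is weighted by its radioactivity. B was attached before any isotope was present, so its weight is zero. N comes from the labelled ATP pool, with specific activity s. The protein's signal is therefore proportional to (0 × B) + (s × N), which is s × N. Earlier phosphate drops out, and there is no reason to strip it off.

Two other contributions can appear at the same gel position. Extract proteins become labelled, which an extract-only lane reveals. Any labelling by the preparation itself shows in a protein-only lane.

Run the usual assay with those two controls, and accept a band at the protein's position that needs both extract and protein as phosphate gained.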